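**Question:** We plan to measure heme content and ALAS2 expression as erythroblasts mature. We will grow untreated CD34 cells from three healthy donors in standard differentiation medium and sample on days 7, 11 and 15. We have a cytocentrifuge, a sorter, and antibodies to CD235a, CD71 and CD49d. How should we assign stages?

**Best answer:** Your obvious readouts, CD71 and CD49d, sit on the same cells, so ask whether anything besides maturation could move both. Two measurements pushed by one outside influence will agree whether or not they are right. That can happen in heme-deficient, iron-loaded erythroblasts, where both markers can be low although the cells look less mature.

It takes a disturbance to do the pushing, however. You are measuring heme and ALAS2 without interfering with either. Untreated healthy cells in standard medium undergo the normal differentiation on which marker staging is based.

Use flow cytometry. Gate on live, single, CD235a-positive cells, and read declining CD71 and CD49d as advancing maturation. Keep instrument settings constant across days, and sort the fractions you need for your heme and expression assays.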